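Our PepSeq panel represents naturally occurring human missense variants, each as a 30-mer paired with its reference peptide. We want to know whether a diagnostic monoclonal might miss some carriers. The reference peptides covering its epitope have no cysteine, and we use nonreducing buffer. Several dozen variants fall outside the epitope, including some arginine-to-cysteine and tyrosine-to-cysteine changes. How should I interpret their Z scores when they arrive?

Separate the variants that gain cysteine before ranking anything. Expect them to enrich less, even far from the epitope, with no avidity boost from pairing. Divide each Z by its matched reference Z and take that group's median to estimate the shared penalty. Evidence across antibodies is sparse, so check that yours follows the pattern.

Other flanking alleles may score markedly higher or lower, with no reliable residue trend, so use their spread as your yardstick. Neither kind of drop proves that carriers would be missed. That requires testing the variant proteins in the diagnostic assay.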